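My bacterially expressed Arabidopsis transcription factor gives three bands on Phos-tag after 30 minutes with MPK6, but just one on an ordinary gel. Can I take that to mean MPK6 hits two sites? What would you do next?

Not yet. Two sites is plausible, but Phos-tag mobility depends on which residue is phosphorylated as well as how many are. Three bands could be unmodified, singly and doubly phosphorylated protein, or unmodified protein plus two different single-site forms, and further sites can hide in comigrating bands. One band on an ordinary gel is normal.

I would do the following, in order:

1. Run substrate alone, kinase alone, a no-ATP reaction and a lambda phosphatase-treated reaction beside your sample. This helps identify the unmodified band and the phosphorylated forms. Use the same substrate prep throughout, because E. coli's own kinases can phosphorylate a recombinant protein, and lambda may not remove all of that phosphate.
2. Take samples at 0, 5, 15, 30, 60 and 120 minutes. A middle band that rises and then gives way to the top one suggests successive additions.
3. Send a late sample and untreated substrate for intact mass, counting 80 Da per phosphate, and LC-MS/MS to locate the sites. Credit MPK6 only with sites that appear or increase. Check that the digest covers your Ser-Pro and Thr-Pro motifs, and add chymotrypsin or Glu-C if needed.
4. Mutate the candidates to alanine, singly and together. Losing every MPK6-dependent shift in the double mutant, with each single retaining one, is good evidence for two sites. With only a few motifs, or no mass spectrometry, start here.

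Keep EDTA out of the samples, but if blotting, soak the gel in transfer buffer with 10 mM EDTA, then without, because phosphorylated forms otherwise transfer poorly.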